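A physiologist would naturally assume that a pressure gradient which quiets a short piece of rat lymph vessel will quiet a long one. Usually it doesn't, probably because the added resistance leaves too little shear on the wall. Yet long pieces respond when given arginine to boost their signalling.

A pain researcher might likewise carry filaments over from a rat's paw to its chin. While the animal feeds, even the stiffest paw filament often brings no withdrawal, although stronger ones do. Both tests stop short of a threshold, and so record a responsive subject as unresponsive.

**Exercise.**

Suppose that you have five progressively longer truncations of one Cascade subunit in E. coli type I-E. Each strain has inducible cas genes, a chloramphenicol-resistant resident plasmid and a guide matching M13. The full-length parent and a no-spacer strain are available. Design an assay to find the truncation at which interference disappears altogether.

**Solution.** We are locating the end of a possibly fading response, and any assay with a threshold will place that end too early. Phage spotting, like the paw filaments, suits the readiest responder, here the parent. A truncated complex resembles the chin or long vessel: capable, but unregistered. We would overestimate how much of the protein is required.

The resemblance is in the logic only, and a stronger phage challenge is no cure. Weak interference can leave plaquing untouched, probably because plaques grow through many rounds of infection. On the limited evidence available, plasmid transformation detects it better, despite a smaller parental effect.

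Choose a compatible vector with a different marker, and prepare empty, protospacer-plus-PAM and escape-mutant versions. Electroporate 10 ng of each into three independent batches of pre-induced cells. Compute log10(empty/target efficiency), minus the no-spacer value, and check that escape and empty plasmids transform alike. Provisionally, report interference as undetectable where the confidence interval contains zero but excludes 0.5.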